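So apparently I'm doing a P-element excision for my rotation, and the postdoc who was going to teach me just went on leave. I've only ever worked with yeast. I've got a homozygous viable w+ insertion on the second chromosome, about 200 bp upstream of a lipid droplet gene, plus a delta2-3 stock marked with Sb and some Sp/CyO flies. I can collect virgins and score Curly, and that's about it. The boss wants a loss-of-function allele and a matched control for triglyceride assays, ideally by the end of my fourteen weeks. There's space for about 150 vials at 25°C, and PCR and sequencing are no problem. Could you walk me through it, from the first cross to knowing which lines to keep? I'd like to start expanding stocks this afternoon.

Mobilize the element in males, collect white-eyed derivatives and screen by PCR. Allow ten to twelve weeks. Expand everything today, checking that all stocks have a white mutant X.

1. Cross insertion virgins to delta2-3 Sb males.
2. Cross mottled-eyed Stubble (short-bristled) sons to Sp/CyO virgins, using one male and three females in each of 100 vials. Use Curly sons if the transposase stock carries CyO. Otherwise, introduce it first so you can follow the insertion chromosome.
3. Pick one white-eyed, Curly, non-Stubble, non-Sp son per vial, keeping events independent. Sp gives extra bristles on the side of the thorax. Cross each to Sp/CyO virgins, discarding the previous vials.
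4. Intercross Curly, non-Sp offspring to establish stocks. Their straight-winged progeny are homozygotes.
5. PCR homozygotes across 2 to 3 kb, extending well into the gene. Shorter products suggest deletions, while blanks need wider primers.

Keep sequenced deletions removing the transcription start or start codon while sparing neighbors, and confirm by RT-qPCR. Keep two precise excisions as controls, since triglycerides depend strongly on background. Before calling those two precise, sequence the whole gene and at least 2 kb on each side of the site against your insertion stock, because a small insertion or deletion can lie well away from a clean site. Retain lines without homozygotes too, screening them as heterozygotes.

Deletions are often only a few percent of excisions, so order a deficiency and any existing alleles as backup. For assays, match age, sex and rearing density.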